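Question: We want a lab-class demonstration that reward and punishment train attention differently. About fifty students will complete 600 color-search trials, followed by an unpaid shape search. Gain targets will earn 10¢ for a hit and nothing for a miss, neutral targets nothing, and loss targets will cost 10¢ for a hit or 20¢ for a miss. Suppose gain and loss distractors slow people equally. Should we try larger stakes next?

Best answer: Subtract the payoff for failing from the payoff for succeeding, and your two conditions become the same. Wherever learning follows the advantage of acting, treatments with opposite labels can teach an identical habit.

Your students come out 10¢ ahead by finding either color. That is probably why schedules like yours give similar capture, and doubling the stakes would just make both advantages 20¢. The class would go home believing that attention treats reward and punishment alike, after being rewarded in both conditions.

Try making the hit itself expensive. Start everyone with $10, and score errors and timeouts as zero whatever the color. Loss hits should cost 10¢ on 80% of occasions and pay 10¢ on the others, with gain hits the other way round. Say only that money can be won or lost. You might expect a boycott of the loss color, but responding largely survives.

To cover the modest drop in accuracy, tally hits per color and always display the one that is behind. Gain capture is under 20 ms or so, so a class of fifty may only just detect it. Before explaining the design, have students write down why they won or lost. About half should mention color, and if they were spotting loss targets and declining to answer, loss capture should show up particularly among them.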